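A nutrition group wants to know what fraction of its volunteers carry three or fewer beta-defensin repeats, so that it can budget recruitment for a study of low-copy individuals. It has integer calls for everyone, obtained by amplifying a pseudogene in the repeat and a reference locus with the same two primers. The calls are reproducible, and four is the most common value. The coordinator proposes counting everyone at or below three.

Suppose primer-site variants independently silence each copy with probability q. All N copies amplify with probability (1 − q)^N, so a four-copy person is reproducibly undercounted with probability 1 − (1 − q)^4. If a fraction f truly has four copies, then, neglecting double losses:

Apparent low-copy fraction ≈ true fraction + f × [1 − (1 − q)^4].

For illustration, q = 0.02 puts about 8% of four-copy people in the low group. Clustering cannot reveal q. Retype apparent low-copy volunteers at several independent sites and budget from the confirmed fraction. Meanwhile, each three means "3 detected, 4 not excluded".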